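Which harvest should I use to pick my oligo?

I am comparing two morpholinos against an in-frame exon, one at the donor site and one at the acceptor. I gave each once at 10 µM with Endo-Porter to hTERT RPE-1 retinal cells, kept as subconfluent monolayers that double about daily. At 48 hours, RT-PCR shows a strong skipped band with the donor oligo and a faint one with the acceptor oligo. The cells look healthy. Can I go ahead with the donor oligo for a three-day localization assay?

A hasty verdict that 48 hours is too early would cost you weeks and could miss the effect altogether. That worry belongs to mature retinal organoids, where skipping after one low dose can keep building for a month. The likely, though unproven, reason is that a stable oligo works its way slowly into tissue whose cells no longer divide.

Your cells form a monolayer and double daily. They are directly exposed to the medium, and each division dilutes the oligo they have taken up. Expect skipping to appear within days and then fade. The usual harvest at 48 hours is appropriate, so go ahead with the donor oligo.

Quantify both bands, correct their intensities for product length, and calculate percent skipping as 100 × skipped / (skipped + full-length). Do this in independent cultures alongside a control morpholino with the same amount of Endo-Porter. Check lactate dehydrogenase release to confirm that the dose is tolerated. Then run the localization assay as planned, collecting parallel wells on day three to verify skipping and measure the protein when you image.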